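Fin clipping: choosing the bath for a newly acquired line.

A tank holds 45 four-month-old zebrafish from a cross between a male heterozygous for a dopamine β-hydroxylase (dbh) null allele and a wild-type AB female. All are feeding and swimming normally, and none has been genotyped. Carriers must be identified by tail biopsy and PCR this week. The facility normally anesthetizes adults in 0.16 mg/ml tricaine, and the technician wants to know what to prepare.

Check: Establish whether the cross could have produced homozygotes. Adult dbh−/− fish often die after 0.16 mg/ml tricaine but survive 0.08 mg/ml, and they look like their siblings. An ungenotyped tank that might include them therefore needs the lower concentration throughout.

Diagnosis: The mother here is wild type, so each fish inherited at least one working copy of dbh. About half should be heterozygous and the rest wild type. No anesthetic problem has been reported for heterozygotes, and a weaker bath would slow induction for no known benefit.

Action: Use the normal facility procedure.

1. Mix 8 ml of buffered 4 mg/ml tricaine stock with 192 ml of system water to give 0.16 mg/ml.
2. Immerse one fish until it loses equilibrium and ignores a gentle tail pinch, with its gill covers still moving regularly.
3. Take the biopsy, transfer the fish immediately to fresh system water, and watch until it swims normally.
4. Run the PCR, expecting roughly half of the 45 fish to be carriers.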